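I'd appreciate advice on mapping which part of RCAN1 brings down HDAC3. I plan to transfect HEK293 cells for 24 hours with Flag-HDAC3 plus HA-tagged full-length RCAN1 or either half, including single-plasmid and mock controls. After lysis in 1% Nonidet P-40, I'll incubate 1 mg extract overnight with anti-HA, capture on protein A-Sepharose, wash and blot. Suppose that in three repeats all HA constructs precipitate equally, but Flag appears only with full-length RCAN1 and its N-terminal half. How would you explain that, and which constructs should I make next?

A negative fragment can simply be one that was poorly expressed or captured, but your C-terminal half precipitates as well as the others, so that doesn't explain its lack of Flag. Nor is HDAC3 just sticking to the beads or antibody, since it would then appear in the Flag-HDAC3-only and C-terminal lanes too. The N-terminal half also reproduces the full-length result in all three repeats.

The explanation is that the N-terminal half of RCAN1 is sufficient to associate with HDAC3 in these extracts, directly or through a partner, and the C-terminal half is dispensable.

Next, make HA-tagged truncations that remove roughly one third and two thirds of the N-terminal half from each end, placing the cuts in predicted loops where possible. Put pieces too small to express or blot well on a carrier such as GFP, with a carrier-only control. Run them beside your existing three constructs, with input lanes. Then delete the smallest binding segment from full-length RCAN1 to test whether it is necessary as well as sufficient.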